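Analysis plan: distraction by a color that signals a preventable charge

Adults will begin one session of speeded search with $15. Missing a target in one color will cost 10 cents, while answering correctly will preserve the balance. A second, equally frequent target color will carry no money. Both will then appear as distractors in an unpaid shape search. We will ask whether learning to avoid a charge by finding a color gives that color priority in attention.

Charging more for misses than for correct answers undermines experiments meant to punish attending, because it makes attending worthwhile. Our question concerns avoidance, so that incentive is the intended manipulation and the charge stays.

We will counterbalance the colors and calculate each participant's mean correct response time under each distractor. We will subtract the trained neutral mean from the avoidance-color mean and report the average difference, its confidence interval and a paired t test. Reliable slowing will be interpreted as capture following avoidance training.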